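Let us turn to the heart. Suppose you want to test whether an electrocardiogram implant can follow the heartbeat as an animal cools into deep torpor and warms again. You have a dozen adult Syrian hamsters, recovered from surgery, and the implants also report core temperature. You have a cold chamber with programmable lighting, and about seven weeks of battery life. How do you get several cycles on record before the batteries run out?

Step the food down once the animals are used to the cold. Syrian hamsters are facultative hibernators, and shortage is a strong trigger. Give them only cold, short days and plenty to eat, and you may wait three months, long after your batteries have died. Restriction brings that to about one month.

Before starting, obtain approval that explicitly covers restriction in the cold, because animals that fail to arouse can die. Agree on the weight loss and bout length at which you will rewarm and refeed.

For days 0–20, house them singly at 5 °C with eight hours of light and normal feeding. Water stays available throughout. You want them at 115–135 g by the end, since those above 140 g often hibernate poorly. About 8–10 g of food daily, individually adjusted, helps control weight.

You will be tempted to save battery by acclimating for just a week. They may all enter torpor, but expect only about half to keep cycling, probably because the brown fat that rewarms them needs longer to develop. Allow extra time if heat production or day-length sensing may be impaired.

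Next, clear the hoards and leave the nests. Give 10 g on day 21, 5 g on day 22 and 3 g daily thereafter. Expect onset around day 31 in either sex.

These timings come from one laboratory, and the food is ambiguous. Three grams provides about 11 kcal as chow or 17 kcal as sunflower kernels, so pilot one and judge weight loss, onset and arousals.

Record temperature at least every 90 minutes. Score entry separately, and count a cycle only when rewarming is spontaneous. Watch each torpid animal breathe for about five minutes daily, and get veterinary help immediately if you cannot detect breathing.

Finally, this suits a device test. Do not assume the rations transfer to other species or weights, or use them when underfeeding would confound your result or spontaneous onset is your subject.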